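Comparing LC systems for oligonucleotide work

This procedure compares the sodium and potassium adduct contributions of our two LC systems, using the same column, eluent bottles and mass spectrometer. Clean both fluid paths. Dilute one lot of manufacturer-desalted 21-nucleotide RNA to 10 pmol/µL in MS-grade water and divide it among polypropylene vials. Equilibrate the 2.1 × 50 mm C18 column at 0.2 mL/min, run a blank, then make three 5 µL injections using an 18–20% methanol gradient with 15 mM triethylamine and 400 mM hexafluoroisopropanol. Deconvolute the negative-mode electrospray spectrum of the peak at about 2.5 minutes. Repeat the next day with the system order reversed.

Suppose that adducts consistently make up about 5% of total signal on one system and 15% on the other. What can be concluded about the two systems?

I first wonder whether the RNA brings its own sodium and potassium, since desalting is never complete. Each injection contains 50 pmol of RNA, or about 1 nmol of phosphate groups, so some metal counterions are plausible. But the column's void time is roughly 0.6 minutes, and the RNA elutes at 2.5. Free salt runs ahead, while about 6 µmol of triethylamine passes through and displaces most bound metal. More decisively, both systems receive the same preparation. Whatever survives adds a common background, and explaining a ten-point gap would require consistently saltier vials to reach one system, which is implausible with aliquots of one solution.

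Could the shared column, eluents or ion source accumulate metal over time? They could, but that would penalise whichever system ran second. A difference that stays with the same system after reversing the order rules this out as the main cause.

I conclude that the system giving 15% contributes more sodium and potassium adduction under these conditions, by about ten percentage points of total signal. The 5% system is the better choice for this oligonucleotide method, leaving about 95% of the signal unadducted against 85%. The observed adduct fraction differs threefold, although the amount of metal released need not, because both figures include any shared background. The comparison locates the excess in that system's fluid path as cleaned, without identifying the particular component.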